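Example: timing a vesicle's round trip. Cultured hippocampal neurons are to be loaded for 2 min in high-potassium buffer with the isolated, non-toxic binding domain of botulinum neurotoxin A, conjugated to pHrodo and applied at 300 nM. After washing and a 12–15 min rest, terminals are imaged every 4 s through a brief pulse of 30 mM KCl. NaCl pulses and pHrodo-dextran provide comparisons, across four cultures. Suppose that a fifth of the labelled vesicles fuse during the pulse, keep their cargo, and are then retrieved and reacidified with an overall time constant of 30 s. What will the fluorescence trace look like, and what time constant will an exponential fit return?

pHrodo is bright in acid and dim at neutral pH, the opposite of pHluorin. During the rest, vesicles that took up the conjugate acidify to about pH 5.5, so the terminals begin as bright puncta. Fusion exposes the lumen to the bath at about pH 7.4 and dims the dye. Because the cargo stays bound, the same molecules brighten again once they are retrieved and the vesicle reacidifies.

For the trace to report those steps, the dye must respond faster than they occur. Its response comes from protonation and deprotonation of a small fluorophore, which take far less than a second. A lag would have to last several seconds to affect a 30 s recovery sampled every 4 s, so the dye's speed does not limit this measurement.

The trace will therefore show a steady baseline, a prompt dip during the KCl pulse and a gradual return towards baseline. With a fifth of the labelled vesicles fusing, the dip will approach 20% of the background-subtracted vesicular signal. It will be somewhat shallower in practice, because pHrodo retains some fluorescence at neutral pH and some vesicles begin recovering during the pulse. These effects change the amplitude without changing the subsequent time constant.

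NaCl pulses should give no comparable dip, since they do not depolarize the terminals enough to trigger release. Any pHrodo-dextran in fusing vesicles can escape into the bath, so that part of its signal should be lost without recovering.

Measured from the end of the pulse, about 63% of the dip will have recovered by 30 s, 86% by 60 s and 95% by 90 s. Seven or eight frames per time constant are ample to define this curve. An exponential fit to the recovery will return approximately 30 s, representing retrieval and reacidification together.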